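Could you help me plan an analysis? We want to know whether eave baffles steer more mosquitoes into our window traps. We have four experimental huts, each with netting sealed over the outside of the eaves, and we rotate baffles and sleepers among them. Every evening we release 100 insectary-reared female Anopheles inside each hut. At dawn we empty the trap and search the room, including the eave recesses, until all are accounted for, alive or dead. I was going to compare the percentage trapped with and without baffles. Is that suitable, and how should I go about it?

Yes, compare the percentages. They can mislead when wild mosquitoes have to find their own way indoors, because baffles may keep some out. The room count then falls, and the trap's share can climb by about 20 points with no extra captures. In that design, the separate trap and room counts must settle the interpretation before anyone suggests diversion.

You put 100 females inside and account for them all. Your baffles cannot alter that total, so a higher percentage means more mosquitoes trapped. Here is how I would proceed.

1. Make one row per hut-night, giving the date, hut, sleeper, eave arrangement, trap count T and room count R. Count dead mosquitoes where you found them.
2. Calculate T/(T+R), which for you is T/100, and plot it by arrangement and hut.
3. Fit a binomial regression with eave arrangement as the predictor of interest, allowing for hut, sleeper and date. Add a random effect for each release, since mosquitoes in one batch may behave alike.
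4. Report the fitted percentage for each arrangement and the difference, with a 95% confidence interval. Each percentage point is one more mosquito caught per release.
5. If the interval lies above zero, conclude that baffles increased capture. If it lies below zero, they reduced it. If it spans zero, state how large a gain or loss remains plausible.

Your conclusion will apply to insectary females already inside a netted hut. Findings on baffles differ among laboratories and may not carry over to your site, so check that the effect points the same way across your huts and in a fresh batch of mosquitoes.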